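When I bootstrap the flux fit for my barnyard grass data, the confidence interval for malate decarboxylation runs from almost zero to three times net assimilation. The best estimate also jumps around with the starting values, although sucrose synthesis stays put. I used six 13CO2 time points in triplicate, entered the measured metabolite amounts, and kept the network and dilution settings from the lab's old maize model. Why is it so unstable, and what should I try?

Most likely your data don't constrain decarboxylation separately from malate pool size and exchange. Many combinations then fit equally well, while sucrose synthesis stays pinned by net carbon gain. I would work through these in order:

1. Revisit the maize dilution settings. Much leaf malate is outside the C4 shuttle, so entering the total as active, or fixing the wrong inactive fraction, distorts the flux. Fit that fraction for your plants, and do likewise for aspartate. Late malate enrichment is only an upper bound, since it can include slowly labelled malate outside the shuttle. To estimate the active percentage, regress percent unlabelled malate on percent unlabelled aspartate across individual samples from the first 20 seconds, and take 100 minus the intercept. This assumes aspartate is nearly all active and labels about as fast as active malate. The two estimates may sometimes differ little, so compare them in your leaves.

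2. Check the network. Barnyard grass is NADP-ME like maize, but parallel aspartate routes, reversible exchange and CO2 leakage can trade off against each other. Constrain net assimilation by gas exchange, try leakiness of 0.2 to 0.3, and remove unsupported branches one at a time.

3. Check the sampling times. If the active pool is largely labelled by your first point, add samples at about 0, 5, 10, 20 and 40 seconds. These help more than extra replicates.

To tell these apart, run 50 to 100 random starts, then profile decarboxylation by fixing it at successive values and refitting. A flat profile means missing information, distinct minima suggest an optimisation problem, and systematic malate residuals implicate the pool settings.

If it stays flat, report a bound, or estimate decarboxylation from assimilation and leakiness with that assumption stated.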